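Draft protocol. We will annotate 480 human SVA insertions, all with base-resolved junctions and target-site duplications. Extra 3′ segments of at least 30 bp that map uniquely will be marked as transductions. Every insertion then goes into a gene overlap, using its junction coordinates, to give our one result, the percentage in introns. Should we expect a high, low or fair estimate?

Comments. Misplaced breakpoints are the obvious worry, but your junctions are resolved.

The marking step uses a rigid rule, and such rules miss atypical positives, as when real drug-binding sites are rejected because excess drug fails to block their labelling. Yours will probably miss SVA transductions as short as 9 bp, often the source's target-site duplication, and those shared with reference siblings. Counting those would require checking source flanks and excluding transduced hits.

However, missed calls could bias your percentage only by changing which insertions are counted or where they lie. Neither changes, so expect a fair estimate.

1. Annotate as drafted.
2. Intersect all junctions with introns.
3. Divide the intronic count by 480.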